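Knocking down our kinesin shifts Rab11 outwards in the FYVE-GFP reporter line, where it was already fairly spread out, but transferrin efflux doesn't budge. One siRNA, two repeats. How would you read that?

I'd read it as a possible positioning effect, but not yet a convincing one, mainly because the reporter may already have dispersed the compartment. FYVE probes sequester the PI3P that early endosomes need to supply it, and in fibroblasts even dimmer cells can be affected. Check whether your parental cells have a central Rab11 cluster that the reporter line lacks.

Unchanged efflux is no contradiction, since transferrin can leave at the usual rate without that compartment, apparently directly from early endosomes. If it already bypasses Rab11 in this line, efflux could miss a real role for your kinesin.

One siRNA also leaves off-target effects wide open. The direction deserves a look too, as losing a plus-end motor would usually shift its cargo inwards. An outward shift would better fit a minus-end kinesin or an indirect effect on microtubules.

Next, run parental and reporter cells side by side with a non-targeting control and two independent siRNAs, at about 10 nM for 48 to 72 hours, in three experiments. Confirm knockdown, measure Rab11 distance from the centrosome in z-stacks, normalised to cell size, and check tubulin and GM130. Load transferrin for 45 minutes and image its overlap with Rab11. For efflux, strip and chase with excess unlabelled holo-transferrin, sampling at 0, 5, 10, 20 and 40 minutes.

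If both siRNAs shift Rab11 in parental cells, do an siRNA-resistant rescue there. If only the reporter line responds, suspect a probe-dependent effect, and if only the original siRNA works despite equal knockdown, treat it as off-target.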